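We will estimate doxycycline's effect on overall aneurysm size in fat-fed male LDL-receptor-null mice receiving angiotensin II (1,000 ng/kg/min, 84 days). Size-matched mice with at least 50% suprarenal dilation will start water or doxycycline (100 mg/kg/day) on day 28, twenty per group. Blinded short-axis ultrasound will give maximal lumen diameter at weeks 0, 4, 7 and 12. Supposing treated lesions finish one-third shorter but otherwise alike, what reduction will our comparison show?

Let's imagine that we reach week 12 and report that doxycycline did nothing. The groups were matched, the scans were blinded and the diameters were accurate, yet the treated lesions really were smaller. Working backwards, where did we lose the effect?

We draw two bulges of equal width, one 6 mm long and the other 4 mm, as an illustration. Now we cut across each at its widest point, which is what our short-axis measurement does. We get two identical circles. Length never enters the number, and measuring at four time points cannot put it back. With the same cross-sectional profile, however, the shorter lesion has about one-third less volume. Under our supposition, we therefore miss the entire effect.

Could shortening leak into the diameter reading? We might miss the peak of a shorter bulge slightly more often, but a careful sweep along a lesion several millimetres long should make that error small. Length and width can also change together biologically, but here we have supposed that the lesions are otherwise alike.

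We should also consider the wall, because these aneurysms can contain substantial thrombus and thickened adventitia outside the lumen. That makes lumen diameter understate their outer width. Since wall thickness is the same in both groups here, it adds no difference between them, and switching to maximal outer diameter would still miss the shortening.

So our comparison will show approximately zero reduction in maximal lumen diameter, even though lesion length and volume are about one-third lower. To estimate overall size, we should collect short-axis images at fixed steps along the whole lesion, trace both lumen and outer wall, and calculate length and volume, starting with the day-28 baseline. We can confirm the final dimensions on pressure-fixed aortas and keep maximal diameter as a separate measure of dilation.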